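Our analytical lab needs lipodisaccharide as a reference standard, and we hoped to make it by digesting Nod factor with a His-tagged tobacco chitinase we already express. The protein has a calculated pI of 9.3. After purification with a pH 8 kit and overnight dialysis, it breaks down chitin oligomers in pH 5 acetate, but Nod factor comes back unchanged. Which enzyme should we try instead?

Retry the same enzyme, freshly extracted at pH 7.5 and reacted at pH 7, before replacing it. Digestion of oligomers does not show that your conditions permit Nod factor cleavage. A basic protein may be unstable close to its pI, and acid may disfavour the reaction you want.

Have glycerol and 500 mM sodium acetate, pH 4.0, waiting beside the column. Following cold lysis and washing, release the protein with 1.5 resin volumes of pH 7.5 buffer containing 600 mM imidazole. Promptly double the volume with glycerol and add acetate to pH 7.0. Go straight to a pilot digest, diluting away the imidazole instead of dialysing.

Use 100 µL of 25 mM potassium phosphate, pH 7.0, with 0.25 µg/mL enzyme, 60 µM substrate, 0.5% DMSO and 10 µg/mL BSA. Hold it at 37 °C for 12 hours alongside an empty-vector blank, extract with n-butanol and separate on C18.

Success is known for only one enzyme, so confirm the product's mass before scaling up. If none forms, vary the pH from 5 to 7, the enzyme dose with matched imidazole, and the Nod factor.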